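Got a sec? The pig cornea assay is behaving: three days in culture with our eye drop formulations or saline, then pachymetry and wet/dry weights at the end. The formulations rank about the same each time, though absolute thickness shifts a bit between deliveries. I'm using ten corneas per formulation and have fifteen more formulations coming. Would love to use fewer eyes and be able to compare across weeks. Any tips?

Run saline and the same reference formulation in every delivery, and express each result relative to that week's saline. Choose a reference with a clear, middling effect, so you can see whether the assay's sensitivity has shifted too.

The best chance of saving eyes is to add pachymetry before treatment, at a fixed time after setup. Exclude damaged or already swollen corneas using preset limits, and spread the rest across groups by starting thickness. Then analyse final thickness with baseline as a covariate and delivery as a block. Keep wet/dry weight as your confirming endpoint.

I'd try six corneas per formulation, split as two in each of three deliveries, with four saline and four reference corneas each time. That's 38 eyes per delivery and 114 overall, against 150 plus controls now. If that's too many at once, use smaller overlapping batches, with each formulation in at least two.

Check the numbers against your existing within-delivery standard deviation first. Six per group detects a difference of about 1.8 standard deviations with 80% power, against 1.3 for ten, and baseline adjustment should recover some of that. If you only need to pick winners, screen at four each and confirm the best three in a fresh delivery.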